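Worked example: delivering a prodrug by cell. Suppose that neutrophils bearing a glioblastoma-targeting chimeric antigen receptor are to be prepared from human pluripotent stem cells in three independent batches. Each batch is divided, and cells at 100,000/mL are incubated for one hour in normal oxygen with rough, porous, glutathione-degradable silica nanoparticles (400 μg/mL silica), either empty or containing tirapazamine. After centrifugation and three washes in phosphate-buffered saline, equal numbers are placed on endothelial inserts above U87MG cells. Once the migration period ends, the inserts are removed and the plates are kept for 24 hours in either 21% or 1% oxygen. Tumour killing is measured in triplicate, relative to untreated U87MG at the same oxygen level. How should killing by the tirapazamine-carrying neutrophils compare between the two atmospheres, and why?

Consider what the neutrophil goes through. For an hour it engulfs silica at a generous dose, which could injure it, activate it early or slow its migration. But engulfing particles is its normal job, the exposure is short, and both loading and migration happen before the atmospheres diverge. Any impairment would reduce delivery to both sets of plates alike. It would have to prevent nearly all delivery to erase the comparison, which seems unlikely.

Could the cargo poison its carrier on the way? At 100,000 cells/mL in normal oxygen, the suspension stays well aerated. Whenever a cellular reductase converts tirapazamine to its radical, oxygen rapidly converts it back, at the cost of some superoxide. A few minutes in each small pellet should cause little activation. Some drug will escape in the washes, reducing the dose equally for both atmospheres, but the cell should reach the insert able to migrate.

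Below the endothelium, it engages U87MG through its receptor and begins killing. Over the following hours, glutathione degrades the particles and neutrophils die, freeing the remaining drug to enter tumour cells. At 21% oxygen, that drug stays largely harmless. At 1%, once the medium equilibrates, the radical persists long enough to yield DNA-damaging species. Low oxygen could also weaken the neutrophil's respiratory burst, but that loss would have to match the whole gain from the drug. Much of its attack should occur early, while oxygen is still falling, and its non-oxidative killing remains available.

You should therefore expect greater killing at 1% oxygen, because hypoxia activates the delivered tirapazamine on top of the neutrophils' own attack. At 21%, drug-carrying cells should perform much like those with empty particles. The gap between the two should widen at 1%, and that comparison also accounts for any effect of oxygen on the neutrophils' own killing.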